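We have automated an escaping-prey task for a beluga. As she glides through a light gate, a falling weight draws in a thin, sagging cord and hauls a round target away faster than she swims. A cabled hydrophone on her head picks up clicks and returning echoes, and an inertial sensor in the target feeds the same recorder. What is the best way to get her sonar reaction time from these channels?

Use the hydrophone to time both stimulus and response. Display each click's echoes as a column, converting delay to range with sound speed × delay / 2. Find the sharp V where the target stops nearing and starts receding, and measure from its point to the click-rate change.

Automation leaves the sag in your cord. The inertial sensor feels it tighten and twist the target while the echo stays almost unchanged, and this head start may rival her reaction time. Check its length on your apparatus, and let that sensor tell you how hard the weight pulled.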